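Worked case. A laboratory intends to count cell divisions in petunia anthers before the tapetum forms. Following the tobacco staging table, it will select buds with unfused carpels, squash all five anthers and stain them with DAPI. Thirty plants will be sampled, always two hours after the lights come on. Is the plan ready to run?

A daily rhythm in division might add scatter, but the fixed harvest hour takes care of that.

The weaker point is that one structure vouches for the state of another, whose anatomy is then destroyed. Stages are unequal in length, and a trait assigned to one may linger into the next. Here the lingering trait would be open carpels. If they outlast the onset of the tapetum, older anthers will enter the sample, and their divisions will be credited to the earlier period.

The plan needs a calibration first. Tobacco carpels close too slowly to identify an anther stage, fusing about two days after the inner tapetum appears under short days. Petunia may do likewise, though its interval cannot be assumed. Section a range of young buds, scoring carpel fusion and each tapetal layer separately within every bud. Plot these against pistil length, taken from sections below 3 mm. If unfused carpels span the appearance of the inner tapetum, abandon them as the criterion and squash only buds in a length range that consistently lacks that layer.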